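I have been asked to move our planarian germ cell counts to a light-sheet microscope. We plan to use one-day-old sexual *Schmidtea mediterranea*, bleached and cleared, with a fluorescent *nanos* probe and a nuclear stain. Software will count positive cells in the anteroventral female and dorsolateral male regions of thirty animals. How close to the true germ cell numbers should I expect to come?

Pigment blocking the light would be most people's worry, but these animals will be bleached.

What bothers me is that the software equates one label with one cell type in every location. Such rules can acquire new members when the tissue changes. A surface profile that indicates conventional T cells in blood, for instance, can select regulatory-like cells in breast tumours.

My equivalent of the tumour is the hatchling head, where about 60% of ventral *nanos*-positive cells lack the germ cell and stem cell marker *piwi-1* and are probably somatic. If the light sheet detects cells as a confocal does, I expect sound male counts and female counts roughly 2.5-fold high.

I will add *piwi-1*, rather than *klf4l*, which marks only about 56% of female germ cells. The software must require both signals around the same nucleus in individual planes. Since I don't know whether this instrument can separate neighbouring cells well enough, I will check several animals' double-positive counts by confocal.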